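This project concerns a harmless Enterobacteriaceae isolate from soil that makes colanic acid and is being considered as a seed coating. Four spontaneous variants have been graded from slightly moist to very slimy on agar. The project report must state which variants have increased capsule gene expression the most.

The primary outcome will be *wza* transcript abundance by RT-qPCR, relative to 16S rRNA and the original isolate, supported by *rprA*. Slime grades will be descriptive only. They can chiefly reflect released polymer, so a variant that retains its capsule may look unremarkable despite much stronger expression.

Cultures will share the plates' medium and temperature and be sampled during and after exponential growth. Because coated cells can escape harvest, we will first compare mid-depth turbidity before and after 10 minutes at 3,300 × g. Persistent cloudiness will trigger direct RNA extraction from unspun cultures.

The secondary outcome will be cell-free fucose divided by whole-culture fucose. The cell-free sample will be the clear upper layer of unboiled culture after 30 minutes at 15,000 × g. Both samples will be boiled, clarified, freed of protein and nucleic acids by digestion, and dialyzed before assay.

These precautions come from sparse evidence in E. coli K-12. Comparing release, transcripts and grades will show whether they matter in this isolate.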